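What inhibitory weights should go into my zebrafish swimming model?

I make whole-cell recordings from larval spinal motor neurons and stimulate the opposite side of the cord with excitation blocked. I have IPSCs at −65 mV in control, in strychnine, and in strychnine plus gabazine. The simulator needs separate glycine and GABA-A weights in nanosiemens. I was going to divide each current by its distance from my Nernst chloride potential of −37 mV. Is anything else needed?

You need measured driving forces. Your conversion assigns 28 mV to both components, yet their reversals can be separated by 10–15 mV and displaced negatively from the Nernst value by up to about 30 mV. If GABA really had just 7 mV of driving force, its weight would come out four times too small.

Repeat your three drug conditions in each neuron while stimulating at potentials from about −105 to +15 mV. Plot the baseline-subtracted current, averaged over a consistent window, against voltage corrected for junction potential and series resistance. Draw splines through the points. What strychnine removes at each voltage is the glycine relation, and what gabazine then removes is the GABA relation.

Use dI/dV at one voltage, say −60 mV, to compare the weights. A slope in pA/mV is already in nanosiemens. These are window-averaged conductances seen from the soma, so remote synapses may be underweighted.

Support for the reversal gap varies between preparations, and your fish may lack it. Find out by comparing each curve's zero-current voltage with the other's and with −37 mV.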